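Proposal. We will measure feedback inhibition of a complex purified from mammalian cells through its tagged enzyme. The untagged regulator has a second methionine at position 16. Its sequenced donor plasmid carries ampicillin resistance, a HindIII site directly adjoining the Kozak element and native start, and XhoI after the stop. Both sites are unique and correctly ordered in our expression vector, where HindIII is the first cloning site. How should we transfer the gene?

Review. Moving a gene with an early alternative start makes me ask what else will move with it. Stray upstream bases can leave a shortened protein as the main product, probably by displacing initiation. An untagged regulator can then copurify normally while lacking the end it needs for inhibition.

That problem requires an inherited stretch of sequence, and this donor has none. Cutting at HindIII delivers the site, the Kozak element and the coding region, which is just what a primer designed to remove a remnant would give you.

Use ordinary restriction cloning. Digest both plasmids with HindIII and XhoI, gel-purify and ligate the pieces, confirm the junctions as usual, and proceed to expression.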